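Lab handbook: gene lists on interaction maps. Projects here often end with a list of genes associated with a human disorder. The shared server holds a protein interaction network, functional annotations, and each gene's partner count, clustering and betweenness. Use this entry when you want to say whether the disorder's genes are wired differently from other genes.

A rushed test against random genes can label the ordinary wiring of a biological process a disease signature, and can even point in the wrong direction. Systematic maps and degree-matched controls share this weakness.

1. Choose several dozen broad Gene Ontology process terms, counting ancestors. Discard electronic evidence, and discard interaction-derived evidence because it is circular.
2. Use annotated network genes only. Bar this and related disorders' genes from the pool, so controls lack the trait being tested.
3. Draw a random set as large as your list. Square its count difference from your list for each term and add these up, giving one mismatch score.
4. Exchange random members for unused pool genes, keeping only improvements, until zero or 100,000 tries. This is the essential step, because overlapping annotations defeat separate quotas.
5. Make 1,000 sets from fresh starts. Check plateaus, fit, terms per gene and overlap, since poorly matched or near-identical sets mislead.
6. Report quartiles against matched and unmatched sets, because their contrast shows how much function could explain. Take p as the fraction of sets at least as extreme.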